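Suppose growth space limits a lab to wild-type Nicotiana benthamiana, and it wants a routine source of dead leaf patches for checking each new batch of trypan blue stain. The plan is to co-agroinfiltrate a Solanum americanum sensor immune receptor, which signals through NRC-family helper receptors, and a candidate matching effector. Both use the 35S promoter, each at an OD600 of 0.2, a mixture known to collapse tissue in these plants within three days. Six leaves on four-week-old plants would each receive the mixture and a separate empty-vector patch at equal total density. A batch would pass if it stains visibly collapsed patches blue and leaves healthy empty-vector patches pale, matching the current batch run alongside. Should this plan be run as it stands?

The first thing your check needs is a dependable supply of dead tissue. A sensor from Solanum americanum could fail in another species if it lacked compatible helpers, and a candidate effector might not be recognized. However, wild-type N. benthamiana has its own NRC helpers, and you already know that this mixture, at these densities, collapses tissue in these plants within three days.

You might next wonder whether the death reflects true recognition, since an overexpressed receptor or effector can sometimes kill cells alone. That would matter if you were claiming a matched pair. Trypan blue, though, stains cells whose membranes have lost integrity, whichever component triggered their death. Receptor-only, effector-only or NRC-knockout controls would therefore not change your verdict on a batch.

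Could the negative patch mislead you? Agrobacterium and syringe pressure can cause some injury, but your empty-vector patch matches the bacterial density and handling on the same leaf, and you are scoring healthy tissue. A small syringe mark is easily distinguished from a collapsed patch.

That leaves the possibility of a poor batch passing, or a good one failing because of the leaves or the destaining. A weak batch would stain dead patches less than the current one, while an indiscriminate batch would color the healthy patches. A problem with the plants or processing should also show up with the current batch run alongside. Six leaves give you enough material to compare both batches on such a large visual contrast, and visible collapse tells you the tissue is dead independently of the dye being tested.

Yes, run the plan as it stands.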